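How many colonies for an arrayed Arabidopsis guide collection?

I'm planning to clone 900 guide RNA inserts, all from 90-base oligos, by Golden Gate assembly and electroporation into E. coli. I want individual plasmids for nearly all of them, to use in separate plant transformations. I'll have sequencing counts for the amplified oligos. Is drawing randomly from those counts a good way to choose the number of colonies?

Each colony you pick comes from an insert that has passed through assembly, entered a cell and grown on a plate. Your amplicon counts are taken before any of that, so treat their prediction as the best case.

With roughly 300-base oligos, restriction digestion, ligation and heat shock into E. coli, cloning makes balanced pools uneven. Recovery falls short by something between ten percentage points and nearly half the pool, and heavier picking finds few of the worst-depleted designs. That evidence doesn't cover your short inserts and method. Fairly even libraries are achievable, but check yours.

Keep some plates, and scrape others holding many times your intended picks. Sequence that plasmid mixture alongside the amplicon, using few PCR cycles. Downsample to matching depth and simulate picks from both, leaving unseen guides at zero and allowing for errors and mixed colonies.

Use the number from the colony simulation. If only the amplicon curve gets high enough, pooling several new assemblies and transformations is a reasonable, though unproven, rescue. Do that and sequence another scrape before you pick.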